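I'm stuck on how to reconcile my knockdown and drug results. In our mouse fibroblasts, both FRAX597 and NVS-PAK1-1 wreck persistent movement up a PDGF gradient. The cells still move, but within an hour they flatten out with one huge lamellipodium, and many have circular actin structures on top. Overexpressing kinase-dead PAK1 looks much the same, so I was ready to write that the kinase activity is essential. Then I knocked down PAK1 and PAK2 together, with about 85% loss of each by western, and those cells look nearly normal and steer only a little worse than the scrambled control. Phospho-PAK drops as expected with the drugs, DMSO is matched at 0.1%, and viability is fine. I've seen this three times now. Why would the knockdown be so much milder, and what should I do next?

My best bet is that inactive PAK does something that absent PAK cannot. Drug-bound or kinase-dead PAK can still bind Rac and partners such as PIX/GIT, and in fibroblasts it appears to drive excess PI3K signalling, producing rings and one broad lamellipodium that may swamp the gradient. Your drugs and mutant make an off-target unlikely, but could all share this gain of function. Alternatively, the remaining 15%, helped by PAK3 or days of adaptation, may be enough.

1. The PI3K effect varies between labs, so first compare phospho-AKT/total AKT and cortactin rings with DMSO. Then track vehicle, PAK inhibitor, 10 µM LY294002 and both, dosed an hour ahead, with and without a gradient. Check that LY294002 alone spares the gradient response, and that co-treatment suppresses rings and phospho-AKT while PAK stays inhibited. Restored gradient-induced persistence means that this response can run without PAK catalysis. Score speed and alignment separately.
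2. Titrate both drugs on knockdown and scrambled cells, scoring lamellipodia and rings at one hour. If knockdown protects, the phenotype needs inhibited PAK protein. If it sensitises, residual activity is the likelier explanation. An unchanged response is ambiguous.
3. Blot the knockdown for PAK3 and phospho-MEK1 S298 alongside drug-treated cells. Preserved phosphorylation would suggest that enough activity remains.
4. Re-express knockdown-resistant wild-type or kinase-dead PAK1 at near-endogenous levels, since overexpression can sequester partners. If kinase-dead restores the phenotype, test whether a PIX-binding mutation abolishes it.
5. If it's still unclear, use acute degron depletion in a background lacking the other isoform, which limits both residual protein and adaptation.

Check your NVS-PAK1-1 dose too, because it favours PAK1 but also inhibits PAK2 at higher concentrations.

For now, write that pharmacological PAK inhibition disrupts chemotaxis, and hold off on calling the kinase activity essential.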